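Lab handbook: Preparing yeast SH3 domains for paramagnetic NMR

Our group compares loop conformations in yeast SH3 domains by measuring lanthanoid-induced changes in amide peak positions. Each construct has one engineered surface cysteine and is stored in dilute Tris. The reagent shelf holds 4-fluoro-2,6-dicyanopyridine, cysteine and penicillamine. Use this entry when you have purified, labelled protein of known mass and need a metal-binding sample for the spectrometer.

1. **Attach the pyridine.** Reduce the domain, remove the reductant, and leave 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at 25 °C and pH 7.5. Only a highly exposed cysteine is suitable.

2. **Exchange into 50 mM Tris-HCl, 300 mM NaCl, pH 7.5.** This clears leftover reagent and supplies the salt that the next reaction depends on. If your conjugate is already back in storage buffer, add NaCl yourself.

3. **Condense with 0.5 M cysteine or penicillamine, keeping NaCl at 300 mM.** The other final concentrations are 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, which prevents cystine precipitation. Adjust to pH 7.5 and allow 30 minutes at 25 °C. This step decides whether the preparation works, because both nitriles must react. Conditions borrowed from other cyanopyridine ligations are too weak: a night in 10 mM cysteine can leave both untouched without salt, and one untouched even with it. Anything below 100 mM risks a half-built site.

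4. **Take an intact mass.** Relative to unmodified protein, finished tags add 335 Da with cysteine or 391 Da with penicillamine. Single additions give 231 or 259 Da, and the pyridine alone gives 127 Da. If the mass is short, review your salt and aminothiol amounts before suspecting oxidation or waiting longer. The evidence on salt is qualitative and narrow, so for a domain needing gentler treatment, run time courses at several levels of each.

5. **Desalt once the mass is right.** Earlier transfer to low-salt NMR buffer leaves unfinished tags in the sample.

6. **Include the tag in the absorbance calculation.** Increase the 280 nm extinction coefficient by 6850 M⁻¹ cm⁻¹ for a cysteine tag or 5400 for a penicillamine tag, or you will overestimate the protein.

7. **Stop titrating near 0.6 lanthanoid ions per tag.** Much more metal can cause broad lines and precipitation.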